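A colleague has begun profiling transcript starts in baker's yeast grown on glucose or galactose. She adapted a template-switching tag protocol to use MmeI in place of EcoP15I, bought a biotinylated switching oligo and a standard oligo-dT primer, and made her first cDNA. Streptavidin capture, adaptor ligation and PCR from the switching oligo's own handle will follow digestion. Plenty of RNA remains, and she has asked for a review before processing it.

Most people would start as she did, with biotin only on the end they want to keep. Yet an unmodified oligo-dT primer can produce byproducts containing its own sequence. One untested explanation is that reverse transcriptase copies the primer to its 5′ end and moves onto the switching oligo, giving an artifact with both biotin and the PCR handle. This would precede digestion, so changing enzymes would not prevent it.

She should put 5′ biotin-TEG on both oligos. Captured poly(A) ends should not amplify exponentially, as long as the handle belongs to the switching oligo alone. I recommend this procedure.

1. Obtain both modified oligos, keeping a 20-base dT stretch on the primer and the MmeI site close to the switching oligo's 3′ end.
2. Set up modified and unmodified primer reactions on the same RNA. The evidence is qualitative and concerns EcoP15I, so her design needs its own comparison.
3. Copy at least 100 ng of poly(A) RNA per reaction with each oligo at about 1.2 µM, and hydrolyze the RNA afterward.
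4. Make the cDNA double-stranded in about three PCR cycles, with biotin-TEG on both primers for the modified library.
5. Cut, bind to beads and ligate. MmeI requires an adaptor with a degenerate two-base 3′ overhang.
6. Run about twelve cycles from the adaptor and handle, then excise the product comprising both adaptors and a tag of up to about 20 bases.
7. Read from the ligated adaptor to avoid identical opening bases. Compare the fractions of raw reads carrying primer sequence in either direction before committing the remaining samples.
8. Assign mapped tags to genes, extending incomplete annotations over tag peaks without entering same-strand neighbors. Report tags per million mapped tags, with no length adjustment.
9. Verify selected changes by qRT-PCR, favoring ratios over absolute abundance and watching for internal enzyme sites.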